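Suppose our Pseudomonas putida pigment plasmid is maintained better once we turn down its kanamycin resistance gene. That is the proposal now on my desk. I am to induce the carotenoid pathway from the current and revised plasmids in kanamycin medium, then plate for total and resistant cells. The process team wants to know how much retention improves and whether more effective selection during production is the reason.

The proposed cultures can measure an improvement. To say whether selection produces it, I have to take kanamycin away and see whether the improvement survives.

My reason comes from E. coli making GFP from a T7 plasmid. Turning down β-lactamase there makes ampicillin last longer and postpones plasmid loss, but the retention benefit is essentially the same in broth with no antibiotic. I have a different host, product and marker, so I cannot borrow that outcome. I can use the same test.

First, I will establish a kanamycin concentration for each plasmid that kills empty P. putida while allowing full recovery of carriers. A weakened marker may fail on our usual plates, which would look like plasmid loss.

Second, and most importantly, I will induce each plasmid in medium with kanamycin and in medium without it. Matching uninduced cultures will show whether loss depends on switching on the pathway. More kanamycin replicates, or an assay of residual drug, could not replace the drug-free pair.

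Third, I will sample during production and again after overnight growth. The timing in this host is something I have to find out. If empty cells have swamped both strains when I look, I will repeat with earlier samples, since a late count can conceal a real delay.

Fourth, I will calculate retention as resistant colonies divided by total colonies, allowing for dilution. Revised minus current gives me one gain with kanamycin and another without it at each time.

Should the gain fall without kanamycin, I will tell the team that selection contributes. Should the two be similar, a lower cost of making the resistance enzyme would be only a candidate explanation, and I will report that the improvement does not depend on selection in the production culture. I am adding the drug-free flasks to the run sheet now.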